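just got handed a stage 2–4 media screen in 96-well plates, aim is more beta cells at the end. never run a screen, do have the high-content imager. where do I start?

Start with a pilot plate of your standard protocol, to find out whether it works in 96 wells and how much identical wells vary. Ask whoever handed this over which factors, cell line and budget they had in mind, and get their usual flow numbers as your benchmark.

I'd make definitive endoderm in bulk, check that it's at least 80 to 90% SOX17 or CXCR4 positive, and replate into Matrigel-coated imaging plates with 10 µM Y-27632 for a day. Try 50,000, 100,000 and 150,000 cells per well, since density strongly affects the outcome. If replating goes badly, differentiate in the plate from the start. Use the inner 60 wells, fill the edges with PBS, and feed 100 to 150 µL daily, gently, because peeling ruins wells.

Fix at the end of stage 4 and stain for PDX1, NKX6.1, CDX2 and DAPI. Image about nine fields at 10x, scoring both the percentage and number of PDX1/NKX6.1 double-positive cells, and the share of those expressing CDX2. Without BMP inhibition, double positives can carry this intestinal marker and yield few beta cells. There's no validated cutoff, so favor wells with plenty of CDX2-negative double positives. Use confocal mode or stained area if the nuclei are too crowded. Include secondary-only wells, definitive endoderm as a negative, and a poor condition, such as omitting retinoic acid. If that doesn't separate clearly from your standard, fix the assay first.

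Then screen one stage at a time, beginning with stage 4. Good candidates are EGF (50 to 100 ng/mL), nicotinamide (10 mM), retinoic acid, BMP inhibition, PKC activation and stage length. If CDX2 co-expression is high, also try 50 ng/mL Noggin throughout stages 2 to 4, checking that your line still makes enough progenitors. Use three doses in triplicate, scrambled positions, matched DMSO at 0.1% or less, and six standard controls per plate. Preparing media in a deep-well block with the same layout makes feeding much easier. If you mainly want to optimize combinations of existing ingredients, a fractional factorial design is more efficient.

More progenitors won't always mean more beta cells, and neither will low CDX2: LDN193189 in stage 2 alone can lower it without improving yield. So repeat your best five or so conditions alongside your standard in three independent differentiations and carry them through to C-peptide/NKX6.1 flow in your usual culture format. Choose on beta cells per starting cell, then confirm glucose-stimulated insulin secretion.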